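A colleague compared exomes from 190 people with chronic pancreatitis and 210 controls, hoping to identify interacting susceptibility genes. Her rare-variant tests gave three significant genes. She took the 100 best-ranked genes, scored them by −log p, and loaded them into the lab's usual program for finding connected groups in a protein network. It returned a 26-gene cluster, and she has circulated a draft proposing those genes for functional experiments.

Shorten the input before planning experiments. Calculate Benjamini–Hochberg FDR values from every gene tested and retain network genes below 0.5. Usually fewer than 20 pass, in which case use the 20 highest-ranked network genes regardless. Run HotNet2 with −log p heat on these and none elsewhere.

Such searches mainly return connected genes from whatever you supply, so with 100 inputs, over half of this cluster could be noise. Retreating to the three hits would lose power or fail outright, and a local FDR inflection offers no stable alternative.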